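Dear colleague,

How much can the part you keep tell you about the part you lose? In crabs, one moulting hormone is concentrated in small regions of a fragile storage organ. Miss those regions in dissection and the organ appears almost emptied, although another, evenly spread hormone looks normal.

Oceanographers have a related problem. The smallest microbes often pass through their collecting filters, so the catch favours larger kinds. In each case the lost material is unlike the rest, and a respectable-looking sample misleads. That brings me to your proposal.

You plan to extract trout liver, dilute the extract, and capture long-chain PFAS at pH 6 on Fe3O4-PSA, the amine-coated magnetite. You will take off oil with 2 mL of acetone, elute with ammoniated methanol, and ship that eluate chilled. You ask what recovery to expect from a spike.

Your oily acetone could be the missing piece of organ, rich in the very thing you want. I suspect that recovery will be poor, and that real fish would look cleaner than they are.

I say so because, in milk work, half a minute in plain acetone elutes long-chain PFAS from these particles. You cannot count on them to withstand an organic wash like a weak anion-exchange cartridge, and the base probably finds little left to release.

Liver may differ, so test spiked control tissue alongside blanks. Freeze and filter the extract before loading to remove oil, then measure every fraction, adding labelled standards only after elution. If the acetone holds the spike, make it your eluate and ship it in polypropylene with no PTFE in the caps.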